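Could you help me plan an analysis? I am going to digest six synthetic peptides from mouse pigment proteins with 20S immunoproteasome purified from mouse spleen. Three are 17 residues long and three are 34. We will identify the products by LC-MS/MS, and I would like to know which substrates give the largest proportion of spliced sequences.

A single proportion per substrate could simply favor your 17-mers. With constitutive 20S, roughly half of the distinct products carrying a substrate end are assigned as spliced, compared with about an eighth of the others, and short substrates yield proportionally more end products. That pattern is not established for immunoproteasomes, but allowing for it costs little.

Begin by removing anything detected in incubations without enzyme. Next, examine the undigested stocks for synthesis errors, particularly deletions, and discard products with matching junctions. The proteasome can trim these faulty chains into apparent splice products that never appear in the blank. Repeat the digests behind any important identification with a separately synthesized batch.

Keep all remaining products of at least eight residues. Mark as terminal those containing the substrate's first or last residue, checking both partners of a spliced product, and mark everything else internal. For each group, divide distinct spliced sequences by all distinct sequences.

Then rank the six substrates twice, once on their terminal shares and once on their internal shares, and present both rankings.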